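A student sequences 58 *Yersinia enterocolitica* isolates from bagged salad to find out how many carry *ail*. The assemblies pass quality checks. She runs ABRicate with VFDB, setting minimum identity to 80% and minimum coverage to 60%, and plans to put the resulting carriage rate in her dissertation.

**1. The usual approach counts every isolate without a hit as negative, which can misclassify all the carriers. Why?**

These settings can fail to recognise *Y. enterocolitica ail* even in excellent assemblies. The database probably represents it with too distant a version. That explanation is untested and releases may differ, so she should inspect her entry's source species.

**2. Which control would reveal the problem?**

She needs a known *Y. enterocolitica* carrier, such as a biotype 2/3 genome, screened identically. If it is missed, her negatives mean nothing. Other virulence genes and *Y. pseudotuberculosis ail* cannot serve, because both remain detectable when the search fails.

**3. How does she reach a defensible rate?**

She annotates with Bakta and aligns candidates to same-species *ail*, excluding OmpX with cutoffs that separate known positives from negatives. She checks sequence types and re-examines negatives bearing *ystA* or virulence plasmid genes. She then reports the confirmed fraction with her methods, database release, thresholds and control results. Until then, the rate is undetermined.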